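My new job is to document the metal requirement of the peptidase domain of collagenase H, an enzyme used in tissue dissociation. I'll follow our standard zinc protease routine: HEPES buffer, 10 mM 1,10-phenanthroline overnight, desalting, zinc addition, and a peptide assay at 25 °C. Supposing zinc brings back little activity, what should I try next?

My instinct would be more zinc, but that assumes the emptied protein is still sound. If extraction has changed the site itself, no dose will help, and I could waste the batch on titrations or wrongly doubt the requirement.

The corresponding domain of collagenase T gives me grounds for suspicion. It can stay impaired after phenanthroline whether given zinc, calcium or both, yet recover from EDTA with the two together. The cause is unproven, labs disagree, and many zinc proteases recover from phenanthroline perfectly well, so I need to test mine.

I'll vary the chelator next, setting up 10 mM EDTA, 10 mM phenanthroline and a mock overnight at 4 °C. Each gets desalted and offered zinc, 10 mM calcium, both or neither, with zinc titrated for HEPES. I'll keep whichever chelator allows recovery closest to the doubly supplemented mock, and accept a few-fold rise from a nonzero baseline.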